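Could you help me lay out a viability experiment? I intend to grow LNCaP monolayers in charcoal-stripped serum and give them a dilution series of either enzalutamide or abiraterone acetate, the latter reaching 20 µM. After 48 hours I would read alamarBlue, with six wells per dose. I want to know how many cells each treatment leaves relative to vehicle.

Change the readout first. In androgen-deprived LNCaP monolayers, both drugs push alamarBlue up with dose although DNA and ATP hold steady or dip. You would report cells that aren't there, and a cell-free abiraterone acetate blank would give no warning.

Estimate cell number with PicoGreen, and run CellTiter-Glo on a duplicate plate as a cross-check. To test the dye, read it in vehicle and top-dose wells before measuring their DNA, then divide vehicle-relative fluorescence by vehicle-relative DNA. Unless that ratio stays near one on repeat plates, build your curves from DNA.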